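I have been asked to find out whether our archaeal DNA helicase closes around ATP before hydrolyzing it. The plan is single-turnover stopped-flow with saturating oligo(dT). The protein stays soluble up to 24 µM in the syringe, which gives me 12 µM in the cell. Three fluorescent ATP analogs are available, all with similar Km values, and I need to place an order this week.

What will be glowing when my trace ends? It will be diphosphate, and it only stays bright while bound. If closure is followed by rapid cleavage and release, I get a rise and a fall at one rate, possibly summing to nothing. Km won't warn me about that.

So I must order the three diphosphates too. I'll plot each one's observed binding rate to helicase-DNA against its concentration and divide intercept by slope for Kd. Intercepts are shaky, so I'll check the off-rate by chasing with plain ADP.

My retained fraction is about 12/(12 + Kd), with Kd in µM. A Kd near 1 would keep over nine-tenths bound, whereas 36 would keep a quarter. I'll take the best retainer whose triphosphate is hydrolyzed and binds several times faster than the next step, and use it at 2 µM.

Even then, a slow phase matching quench-flow cleavage won't tell me which comes first. I need ATPγS with that label as well. If it remains uncut and still gives the phase, I can argue that closure precedes hydrolysis.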